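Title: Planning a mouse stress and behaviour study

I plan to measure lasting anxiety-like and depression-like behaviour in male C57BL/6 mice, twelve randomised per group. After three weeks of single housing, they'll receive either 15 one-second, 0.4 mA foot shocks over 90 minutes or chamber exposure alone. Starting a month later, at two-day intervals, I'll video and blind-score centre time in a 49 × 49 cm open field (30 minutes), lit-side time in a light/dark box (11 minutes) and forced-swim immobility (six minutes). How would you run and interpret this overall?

The groups share single housing, chamber exposure, delay and test order, so the comparison isolates the effect of shock in singly housed males. What remains to consider is whether shock changes the scores by some route that does not cancel.

The main candidate is locomotion, since a mouse that moves less may enter the centre and lit side less and float more. Brief 0.4 mA shocks are very unlikely to leave injury or motor impairment a month later. Reduced exploration may persist, but it would more probably reflect fear of unfamiliar places, which is part of the effect being sought. A motor explanation would require broad slowing, including in safe areas and after habituation. The 30-minute open-field video can check this through distance, speed while moving and freezing in five-minute bins.

Reminders of the shock session also would not cancel, because only one group has learned to fear them. A shared room or odour could turn the tests into measures of conditioned fear, but the apparatus is already quite different, and a separate room and cleaning agent should keep this small. Carryover between tests should likewise be minor with two-day gaps and the swim last.

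The study can run as planned, with groups interleaved at the same time of day, constant lighting and water at about 23 to 25°C. Waiting animals should be kept away from shock sessions and from freshly tested mice. Centre time, lit-side time and immobility in the last four minutes should be the primary outcomes, with distance and transitions reported alongside. Less centre and lit-side time with preserved movement speed would support lasting anxiety-like behaviour. Greater immobility would indicate more passive coping, conventionally called depression-like, and need not accompany the anxiety effect. At twelve per group, a null result would leave modest effects open.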